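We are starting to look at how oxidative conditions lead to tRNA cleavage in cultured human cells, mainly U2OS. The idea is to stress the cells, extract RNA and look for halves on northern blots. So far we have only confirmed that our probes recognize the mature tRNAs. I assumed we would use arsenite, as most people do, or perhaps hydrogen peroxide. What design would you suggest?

Your most important decision is the stressor, and I would choose menadione at 100 µM for 2 hours.

Abundant halves require RNases to come off their inhibitor, RNH1, and oxidation to shut down the ligase RTCB. Menadione accomplishes both. Peroxide achieves only the shutdown, so you would see little. Arsenite achieves only the release, and its halves still form in the presence of the antioxidant N-acetylcysteine (NAC), so you could not safely call them oxidative. With menadione, NAC prevents them.

Set up four groups: vehicle, menadione, 5 mM NAC, and both compounds together. Probe for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, expecting strong bands only with menadione alone. Add a probe for precursor tRNA-Tyr fragments to see whether RTCB has stopped working. Since NAC can also react chemically with menadione, back up the rescue with an antioxidant that has no thiol.

This advice rests on single doses in one line, and other groups' findings are mixed. Run those four groups as a pilot, and retitrate if you change cell lines.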